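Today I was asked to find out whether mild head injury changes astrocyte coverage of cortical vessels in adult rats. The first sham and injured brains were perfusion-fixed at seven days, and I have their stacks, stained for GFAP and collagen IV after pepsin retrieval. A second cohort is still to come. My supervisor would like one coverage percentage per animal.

My first instinct is to mask on collagen, but that would probably discard the vessels with the most coverage. In this preparation, GFAP-heavy segments often have faint or absent collagen staining, shams included, and pepsin does not reliably help. Suppose I missed a quarter of the surface at 80% coverage and the rest had 40%. I would report 40% when the truth was 0.75 × 40 + 0.25 × 80 = 50%. The real bias is unmeasured and could differ after injury.

I will label the existing results as coverage of collagen-positive segments only. Lowering thresholds cannot recover unstained stretches, and patching with GFAP would be circular.

For cohort two, I need vessels labeled independently, perhaps by a cold-perfused fluorescent dextran–acrylamide cast. Tomato lectin can be incomplete and fluorescent gelatin can reduce GFAP-positive area, although this guidance rests on limited mouse evidence. I will first verify cast continuity through dense GFAP and compare GFAP with conventionally fixed tissue. Then I will compute each rat's percentage of cast surface within one fixed distance of GFAP, with and without the collagen-negative segments.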